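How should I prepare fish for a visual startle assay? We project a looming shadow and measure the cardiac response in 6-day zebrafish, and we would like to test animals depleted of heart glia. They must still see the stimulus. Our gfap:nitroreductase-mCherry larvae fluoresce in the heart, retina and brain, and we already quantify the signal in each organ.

Inject metronidazole into the caudal vein between days 3 and 5, since immersion would also damage retinal glia. The heart receives the bolus before it spreads, which may explain why cardiac cells can die without detectable retinal depletion. A low body-wide average does not rule this out, nor does the drug's ability to enter nervous tissue.

Use the smallest dose that lowers cardiac mCherry relative to vehicle-injected siblings, and reduce it if the eyes dim. Sparing is not firmly established, so check brain signal and test vision independently.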